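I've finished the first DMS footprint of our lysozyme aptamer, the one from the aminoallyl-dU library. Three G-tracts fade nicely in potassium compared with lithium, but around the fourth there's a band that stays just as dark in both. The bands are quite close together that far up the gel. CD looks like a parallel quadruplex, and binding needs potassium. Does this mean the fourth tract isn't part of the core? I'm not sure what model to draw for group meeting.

No, one unchanged band doesn't exclude the fourth tract. I'd draw a four-tract parallel quadruplex as the working model, with that tract dashed and labelled "assignment unresolved". Three protected tracts, the CD and potassium-dependent binding all fit that picture.

My first suspicion is that the band isn't a core G. Check the sequence for an aminoallyl-dU beside that tract. Unlike thymine, it can give a band after DMS and piperidine, which need not respond to potassium and looks just like an exposed G. Where bands are crowded, an exposed loop or flanking G can also hide protected neighbours, and a tract with more Gs than the core needs will have a spare. The other real possibility is a G in a fraying outer tetrad, or a tract that slips between registers, although I'd expect partial protection from either.

Recount first, reading DMS lanes as G plus modified U and a formic acid ladder as A, G and modified U, and score protection only at Gs. Use ladders from the same modified strand, because aminoallyl groups shift mobility. Then repeat the potassium and lithium pair beside untreated and piperidine-only lanes. A band that appears without DMS is background cleavage, and you can discount it. If it needs DMS, it could still be either G or modified U. Use a second, longer run on a 10 to 12% denaturing gel, kept near 50 °C, to spread that region, or label the 3′ end to bring it nearer the bottom. Keep at least 70% of the strand uncleaved so the upper bands are represented fairly. If it stays ambiguous, probe a version made with dTTP in lithium, where a modified U band should be missing.

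If the whole tract proves exposed, substitute its middle G and compare CD melting and binding with the parent, using an equivalent change in a protected tract as the control. Choose A for the substitution, since T would introduce another modified base. Only if that change is tolerated would I move towards a core completed by Gs elsewhere, or a dimer.

For group meeting, put lane traces beside the cartoon, as they often reveal a fading shoulder that the gel image hides.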